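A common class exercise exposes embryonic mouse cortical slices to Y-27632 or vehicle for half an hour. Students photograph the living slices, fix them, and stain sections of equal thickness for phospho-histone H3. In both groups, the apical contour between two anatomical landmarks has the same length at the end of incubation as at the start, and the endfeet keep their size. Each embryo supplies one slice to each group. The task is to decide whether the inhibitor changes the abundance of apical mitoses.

Mitoses per unit length can be compared directly in this exercise. That measure misleads when a treatment changes the surface over which cells are counted. Brief nocodazole exposure, for instance, can thin the wall and lengthen the apical edge about 1.2–1.3-fold, lowering density by around a fifth with no loss of mitoses. Treated density must then be multiplied by the measured expansion. Here, the contour and the endfeet have kept their dimensions, so there is nothing to correct.

1. Code the slides so that the scorer does not know the treatment. Choose sections from the same cortical region, excluding torn or obliquely cut ones.
2. Define an apical mitosis before counting, for example as a positive cell with condensed chromosomes at the ventricular surface. Apply that definition throughout.
3. Trace the apical edge in each section and record its length in μm. Follow the curve, because Y-27632 can reduce curling, and a straight line would underestimate length more in a curled slice.
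4. Count the apical mitoses along the trace, using sections far enough apart that no cell is counted twice.
5. Sum the counts and lengths for each slice, and calculate **density = 100 × total count / total length in μm**.
6. Subtract the vehicle density from the treated density for each embryo. Report the mean difference and its confidence interval, with embryos as the replicates.

A clear difference can be read as a change in the number of apical mitotic cells present at fixation. Fixed sections cannot show whether nuclei arrived at a different rate or spent a different time in mitosis, which is a question for live imaging.

Reports of how drugs alter explant shape are mixed, so repeat the contour comparison whenever the tissue, dose, or mounting changes. For these slices, it has already been done, and the ordinary densities stand.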